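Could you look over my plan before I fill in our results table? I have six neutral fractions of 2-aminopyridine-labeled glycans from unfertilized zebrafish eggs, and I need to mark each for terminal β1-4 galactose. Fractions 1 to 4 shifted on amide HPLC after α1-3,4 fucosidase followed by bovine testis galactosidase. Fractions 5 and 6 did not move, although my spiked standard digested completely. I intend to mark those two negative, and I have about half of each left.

Enter fractions 5 and 6 as "resistant, unresolved" for now. Zebrafish eggs can add a β1-4 galactose onto the galactose of Lewis x. This cap resists bovine galactosidase and protects the fucose from your fucosidase, which would give exactly your result. An ordinary standard only demonstrates cleavage of galactose from GlcNAc.

1. Run LC-MS and flag hexoses beyond three core mannoses and one galactose per antenna. Extra mannose or different branching can also explain a surplus.
2. Look by MS/MS for a Hex2HexNAc1dHex1 antenna fragment, which supports a cap without establishing its linkage.
3. Test a β1-4-specific galactosidase on a known Galβ1-4Gal glycan. If it works, digest your fractions with it, then fucosidase, then galactosidase again, alongside inactive-enzyme controls. Expect successive losses of 162, 146 and 162 Da per capped antenna.
4. If no enzyme passes, use authentic standards or methylation analysis and NMR.

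Write "absent" only if composition, structure or validated digests exclude the residue from every peak. Fractions 1 to 4 also need linkage confirmation, because the bovine enzyme cleaves β1-3 galactose too.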